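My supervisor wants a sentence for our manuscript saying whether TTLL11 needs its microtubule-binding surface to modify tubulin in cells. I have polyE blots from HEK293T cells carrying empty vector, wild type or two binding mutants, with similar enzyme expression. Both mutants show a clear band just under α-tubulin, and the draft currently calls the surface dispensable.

Calling the surface dispensable could mean mistaking another protein for β-tubulin. PolyE also detects an unidentified TTLL11 substrate between α and β, which binding mutants still modify. Empty-vector subtraction leaves that signal in.

I will resolve the three bands, locate both tubulins with their own antibodies, and exclude the middle one. Then I will divide β polyE by total tubulin, subtract the empty-vector ratio and compare with wild type. The pattern has only qualitative support, so I must see it on our membrane. If β signal falls, the sentence changes.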